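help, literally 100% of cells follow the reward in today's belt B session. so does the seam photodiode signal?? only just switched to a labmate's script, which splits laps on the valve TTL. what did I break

Your raw data are almost certainly fine. Splitting laps on the valve TTL puts the reward at position zero, so anything repeating each lap can look reward locked. The seam can't follow the reward, which gives the artefact away.

1. Split laps on the seam photodiode instead, resetting encoder distance at each pulse, and keep the valve TTL as an event.
2. Check that the seam sits at zero, laps match the belt length and rewards land where you put them.
3. If the seam still tracks reward, overlay both raw channels. Simultaneous pulses suggest a wrong channel index or valve crosstalk, so check the script's channel map first.

Then rerun everything that script touched, using an old session to confirm it matches your previous results.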